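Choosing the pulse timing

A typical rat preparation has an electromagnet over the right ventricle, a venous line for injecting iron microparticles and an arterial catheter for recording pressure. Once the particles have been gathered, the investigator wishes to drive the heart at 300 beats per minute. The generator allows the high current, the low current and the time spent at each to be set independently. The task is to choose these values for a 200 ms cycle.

Begin with twice the collection current for 40 ms, followed by 160 ms with no current, and verify that the field vanishes. Filling the gap with a weak current, or shortening it, conserves particles but yields almost no paced beats. The likely explanation is that particles must loosen from the wall before they can deliver another blow. Some washout must therefore be accepted, and capture usually lasts only seconds. Few timings have been explored. If another setting fails, return to this one without reinjecting, and take restored capture as evidence against that setting.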